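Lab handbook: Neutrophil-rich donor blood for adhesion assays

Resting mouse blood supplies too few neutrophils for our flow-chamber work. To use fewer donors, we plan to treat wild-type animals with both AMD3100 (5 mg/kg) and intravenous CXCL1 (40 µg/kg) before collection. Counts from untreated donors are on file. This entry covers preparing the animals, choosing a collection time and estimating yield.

The convenient approach is to inject both agents at once, but at these doses that can rapidly kill normal donors, although each is tolerated alone.

1. Inject AMD3100, set a timer for 20 minutes, and give CXCL1 only when it rings. This order and gap have been tolerated, while shorter gaps and the opposite order are unverified. Never premix or inject back to back.
2. Start with a few donors and approved humane endpoints, observing without interruption after CXCL1. The lethality evidence is slight and labs' results conflict, so you need a local check. Distress means stopping to review dose, route and interval.
3. Include single-agent donors during setup, replacing the missing drug with vehicle at the matching time. This shows whether the second drug improves yield.
4. Take small samples before treatment and one, two and three hours after CXCL1, so that later collections catch the peak.
5. Budget for 10 to 14 times the resting neutrophil count. The effects are approximately additive, so pairing the drugs will at best about double what one provides.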